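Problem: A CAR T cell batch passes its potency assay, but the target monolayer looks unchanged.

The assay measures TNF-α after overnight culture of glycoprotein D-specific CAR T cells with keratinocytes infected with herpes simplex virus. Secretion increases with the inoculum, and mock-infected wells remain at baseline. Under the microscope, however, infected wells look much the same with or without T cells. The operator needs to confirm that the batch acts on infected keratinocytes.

These wells hold glycoprotein D in two places, on cells and on released virions, and both increase with the inoculum. Either may activate the CAR. Mock infection removes both, while washing and UV-inactivated inoculum controls overlook progeny shed overnight. How strongly virions stimulate this particular CAR has to be tested.

First, leave out the keratinocytes. Incubate 50,000 T cells per well with no virus or with purified virions at 0.5–8 infectious units per cell. Run the batch beside irrelevant-CAR and non-transduced cells, using anti-CD3/CD28 as the positive control, and assay TNF-α at 24 hours. Secretion by the specific CAR alone indicates virion recognition.

Next, quantify virus in the infected-culture medium by qPCR at each inoculum, and compare cocultures with virion-only wells at matched genome counts. Similar secretion means particles could explain the pass. Do not subtract one value from the other, since the stimuli may not add.

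Finally, stain unpermeabilised keratinocytes for glycoprotein D and measure their lysis against non-transduced controls. Until both support cell recognition, record the TNF-α as a response to cells, virions or both.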